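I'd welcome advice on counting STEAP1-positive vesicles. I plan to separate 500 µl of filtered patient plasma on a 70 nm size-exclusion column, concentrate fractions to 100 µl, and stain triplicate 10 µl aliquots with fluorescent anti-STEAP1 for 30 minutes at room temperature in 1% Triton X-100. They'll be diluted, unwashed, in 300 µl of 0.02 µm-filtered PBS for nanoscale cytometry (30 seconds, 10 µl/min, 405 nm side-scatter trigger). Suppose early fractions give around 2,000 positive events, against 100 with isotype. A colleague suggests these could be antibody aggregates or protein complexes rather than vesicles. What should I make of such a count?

A twentyfold excess over isotype in the early fractions would ordinarily suggest STEAP1-positive vesicles, since that is where they elute.

The difficulty is the 1% Triton X-100. That is roughly 60 times its critical micelle concentration, and 30 minutes in it will dissolve most vesicle membranes. Diluting afterwards will not restore them. Indeed, this is the usual control for showing that events are vesicles, because they should disappear. Whatever still scatters enough light to trigger your instrument is more likely to be aggregated antibody, protein complexes or detergent-resistant remnants. The isotype cannot settle this, as antibody preparations aggregate to different extents, and with no wash those aggregates all reach the cytometer.

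Your colleague's reading is therefore the likelier one, and the 2,000 events cannot be reported as vesicles. Spin the antibody to clear aggregates and stain without detergent, using a clone against an extracellular epitope. Alongside, run antibody in buffer alone and a stained aliquot treated with Triton. Count the signal that exceeds the antibody blank and vanishes with detergent.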